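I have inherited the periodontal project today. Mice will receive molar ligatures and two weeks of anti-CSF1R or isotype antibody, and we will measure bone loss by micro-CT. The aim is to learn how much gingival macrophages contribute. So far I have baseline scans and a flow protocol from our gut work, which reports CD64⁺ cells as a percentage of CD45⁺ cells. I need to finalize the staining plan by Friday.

Before attributing anything to macrophages, I need to know what this antibody removes from gingiva. The tongue is my warning. During acute candidiasis, about four days of blockade largely eliminates its Langerin⁺ dendritic cells but leaves Langerin⁻ CD11c⁺MHCII⁺ macrophage-like cells at roughly control numbers. Those dendritic cells are also CD64-high, so our gut gate would mislabel them.

I cannot assume the tongue pattern either, because it is thinly documented and both my tissue and my schedule differ. I will run a pilot with antibody and isotype groups, each with and without ligatures.

First I will check that my digest releases intraepithelial cells. Then I will split live CD45⁺CD11c⁺MHCII⁺ cells by Langerin and CD11b, check lineage with Zbtb46, and tally F4/80⁺ cells outside that gate too. Ly6C and CCR2 will help distinguish incoming monocytes that could conceal resident losses. I will use beads for absolute numbers, because neutrophil influx distorts percentages.

Whichever populations decline become my leading candidates for any bone effect, although survivors might also behave differently under blockade.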